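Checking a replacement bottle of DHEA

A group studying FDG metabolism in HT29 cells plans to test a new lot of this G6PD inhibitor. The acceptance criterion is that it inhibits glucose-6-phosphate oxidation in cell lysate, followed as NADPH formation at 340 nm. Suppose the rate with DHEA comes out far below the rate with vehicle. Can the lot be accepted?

Compare blank-corrected initial rates at equal protein and solvent concentrations, and read the lower rate as inhibition. Trouble arises when such a result is extended to FDG in intact HT29 cells, where DHEA can raise uptake and the oxidised products' share. That response varies between labs and needs checking with the tracer in your own cultures. Your criterion, however, concerns the natural substrate in lysate, which is exactly what this assay measures. Calculate percent inhibition as 100 × (1 − DHEA rate/vehicle rate), record it, and accept the lot.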